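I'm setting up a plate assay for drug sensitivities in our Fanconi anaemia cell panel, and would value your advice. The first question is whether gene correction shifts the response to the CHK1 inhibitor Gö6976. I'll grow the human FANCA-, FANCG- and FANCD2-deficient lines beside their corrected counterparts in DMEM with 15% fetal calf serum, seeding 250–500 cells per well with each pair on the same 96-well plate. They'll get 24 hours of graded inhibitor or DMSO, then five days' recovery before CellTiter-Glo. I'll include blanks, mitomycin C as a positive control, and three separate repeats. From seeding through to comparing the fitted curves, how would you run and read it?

I'd expect correction to shift the curves rightwards, since Fanconi-deficient cells lean more heavily on CHK1. Seed evenly, fill the edge wells with medium, and allow overnight attachment. Use eight to ten threefold dilutions in triplicate, from roughly 10 µM down, with constant DMSO. Wash gently at 24 hours and check that vehicle wells remain subconfluent at reading. Subtract blanks, normalise each line to its own vehicle, and fit four-parameter curves. Compare paired log IC50s across the three repeats, reporting each fold shift with its confidence interval. Mitomycin C should clearly separate every pair.

Could a shift be peculiar to cultured lines and absent in an animal? That would matter for a treatment claim, but you're asking whether correction changes these cells' response, and each pair shares its background and culture conditions. So run it as planned. A reproducibly lower IC50 in the deficient partner means that correction protects against Gö6976, and agreement across all three pairs ties that protection to the Fanconi pathway.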